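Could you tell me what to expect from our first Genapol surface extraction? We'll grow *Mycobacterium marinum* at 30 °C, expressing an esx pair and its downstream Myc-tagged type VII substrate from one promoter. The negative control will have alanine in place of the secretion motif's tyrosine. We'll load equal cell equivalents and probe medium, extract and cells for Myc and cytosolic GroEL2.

Most people would worry about detergent breaking the cells, but your GroEL2 blot will show that.

What catches my eye is a control whose inactivity rests on a single residue. Proteins disabled so lightly often still work under some conditions. The "light-insensitive" C450A version of the AsLOV2 light sensor, for instance, responds to hours of blue light, probably by a chemical route that the mutation leaves open.

Your mutant's reputation comes from blocking release, while you're asking it to block extractability. If it doesn't, your baseline will read high and you'll conclude that nothing is specifically exported to the surface.

Expect an empty medium lane, but be ready for an extract band about as strong as wild type. Motif mutants can do this, though nobody knows why or how commonly. The better-supported control lacks both esx genes on the plasmid, with the promoter and the substrate's ribosome-binding site, motif and tag untouched. It should leave Myc in the cells and none in medium or extract. Confirm that, and probe PE_PGRS surface proteins to show that the extraction worked.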